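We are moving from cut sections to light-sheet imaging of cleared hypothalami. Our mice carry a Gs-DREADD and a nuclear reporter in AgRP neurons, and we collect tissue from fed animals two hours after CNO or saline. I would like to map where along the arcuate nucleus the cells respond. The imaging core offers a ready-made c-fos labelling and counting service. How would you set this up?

Ask the core to label phosphorylated CREB (pCREB) as your main signal. Unlike Gq, Gs can raise pCREB in AgRP neurons and sustain feeding while c-fos stays at baseline, so even a complete c-fos volume could miss responding cells.

Check antibody penetration using mice fasted for 20 hours. Then, at each arcuate level, compare the percentage of reporter nuclei containing pCREB between treatments, including reporter-only mice given CNO. Choose animal numbers from pilot pCREB counts. Label c-fos in that pilot too, since the evidence for its absence is sparse.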